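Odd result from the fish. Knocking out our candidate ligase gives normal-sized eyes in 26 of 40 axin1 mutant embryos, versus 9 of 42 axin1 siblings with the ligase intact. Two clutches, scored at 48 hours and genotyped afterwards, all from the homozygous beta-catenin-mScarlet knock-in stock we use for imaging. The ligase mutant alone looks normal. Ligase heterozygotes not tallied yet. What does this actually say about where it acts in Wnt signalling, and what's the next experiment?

The rescue (65% versus 21%) suggests that the ligase promotes Wnt signalling, but it doesn't place it downstream of Axin1. Axin1 mutants retain some destruction complex activity through Axin2 and can still respond to ligand, so reducing signalling upstream could also restore eyes. A parallel effect on eye specification is possible too.

The knock-in also matters. All the beta-catenin is tagged, and normal eyes in 21% of your axin1 controls could mean that the tag or background weakens signalling. The rescue might depend on that, or on the ligase acting on the fusion. Your tag may be harmless, but mutants can be sensitive to a loss that wild types tolerate, so its effect needn't cancel between siblings.

I'd next repeat the comparison with untagged beta-catenin. Ligase crispants in an untagged axin1 line, alongside control-injected siblings, are quickest. Inject the tagged line in parallel, and report a joint effect if rescue needs the tag. Score several clutches blind, measure eye size, and confirm with the stable allele. Meanwhile:

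- Tally the heterozygotes, since intermediate rescue would suggest dose sensitivity.
- Compare tagged and untagged protein levels in stage-matched embryos with a beta-catenin antibody.
- Measure Wnt targets such as axin2 and sp5l around the end of gastrulation. Rescue without reduced expression, particularly anteriorly, favours a parallel or later role.
- Image nuclear mScarlet. A fall suggests an effect on beta-catenin abundance or localisation, while unchanged levels with lower target expression point to transcription.

If rescue holds without the tag, challenge ligase mutants and siblings with wnt8 or stabilised beta-catenin mRNA. Resistance to both suggests action at or below beta-catenin, while resistance to wnt8 alone suggests action at or above its degradation.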